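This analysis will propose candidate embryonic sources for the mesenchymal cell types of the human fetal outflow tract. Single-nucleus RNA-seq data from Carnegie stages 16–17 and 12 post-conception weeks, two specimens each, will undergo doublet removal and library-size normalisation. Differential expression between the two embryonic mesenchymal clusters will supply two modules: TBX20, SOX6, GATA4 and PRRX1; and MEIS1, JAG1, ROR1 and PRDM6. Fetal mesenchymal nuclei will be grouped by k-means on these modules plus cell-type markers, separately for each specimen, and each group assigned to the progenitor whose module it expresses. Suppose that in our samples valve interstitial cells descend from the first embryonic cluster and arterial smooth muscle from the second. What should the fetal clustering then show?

Shared ancestry will be visible only if the descendants retain their progenitors' distinguishing expression. Roughly six weeks separate the samples, so the first risk is that the modules fade or switch. To defeat the assignment, most genes in a module would have to disappear or become similarly expressed in the other lineage. That is unlikely here. TBX20 and GATA4 have continuing roles in cushion and valve mesenchyme, while JAG1 and PRDM6 are closely tied to arterial smooth muscle development. A broadly expressed gene such as PRRX1 may discriminate less well without erasing the overall contrast.

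A second concern is that eight selected genes, examined only in mesenchyme, could manufacture the split. K-means always returns groups, and sparse nuclear counts make individual genes noisy. However, the modules come from embryonic data, so nothing forces them to align with particular fetal cell types. Averaging across many nuclei also makes group profiles much steadier than individual ones. Restricting the analysis to mesenchyme is appropriate because both descendants are mesenchymal, and it avoids confusion from myocardial TBX20 and GATA4. It could hide an additional source, but would not reverse the two stipulated relationships.

In both fetal specimens, the clustering should therefore show valve interstitial groups enriched for TBX20, SOX6, GATA4 and PRRX1, assigned to the first embryonic cluster. Separate groups carrying smooth muscle markers such as MYH11 and ACTA2 should be enriched for MEIS1, JAG1, ROR1 and PRDM6 and assigned to the second. The modules should be largely complementary, with incomplete detection in individual nuclei and perhaps some mixed or weakly scoring fibroblast groups. This pattern would support the proposed candidate sources, although expression similarity alone would not prove descent.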